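How could a genetic tool aimed at brain cells cause cancer in blood vessels? One mouse GFAP-CreER line, used to delete genes in glia, also works in rare vessel-lining cells of the skin, where certain deletions produce tumours. A survey that stains only for expected cell types misses them. A reputation for specificity may simply reflect which alternatives were examined.

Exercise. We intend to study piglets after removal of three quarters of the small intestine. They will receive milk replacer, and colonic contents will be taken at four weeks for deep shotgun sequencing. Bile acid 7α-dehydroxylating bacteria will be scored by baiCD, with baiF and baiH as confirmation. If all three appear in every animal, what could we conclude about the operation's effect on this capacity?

Solution. The identifiers are being taken into a new host and a disturbed state, with no survey of what else they pick out. Any unexamined population that shares them will be counted as the intended one.

The three genes correspond to the glial tool, and bacteria with related enzymes would be the vessel cells, though they need not be rare. In human short bowel stool, these three, plus baiA and baiB, can all be detected with scarcely any secondary bile acids, probably owing to such bacteria. If piglets are similar, the confirmation adds little, and we could wrongly declare the capacity preserved.

Reanalyse with baiE as the deciding gene. Regard baiG and baiI as welcome support whose absence leaves production possible. Draw references from varied carriers, including uncultured Oscillospiraceae and Eubacterium sp. c-25, since a narrow panel overlooks producers and a relaxed cutoff can accept baiE-like genes from incomplete operons. The human evidence is slight and its extension to pigs is a suspicion, so measure colonic bile acids too. If the rule holds, secondary bile acids should be substantial in baiE-positive piglets and scarce in those with only the widespread genes.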